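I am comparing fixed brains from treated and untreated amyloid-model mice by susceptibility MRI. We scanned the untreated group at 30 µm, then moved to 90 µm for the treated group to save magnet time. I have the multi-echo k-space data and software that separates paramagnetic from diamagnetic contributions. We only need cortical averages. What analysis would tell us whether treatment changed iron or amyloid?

Match the resolution first, because even cortical averages depend on it. With DECOMPOSE-QSM, coarser voxels raise the paramagnetic mean while reducing diamagnetic magnitude, so an inert treatment could seem to add iron and clear amyloid.

Keep the central third of the untreated group's k-space along each axis, preserving the field of view. Put both groups through identical unwrapping, background removal, per-echo inversion and decomposition, then compare at 90 µm. Binning finished maps misses the bias. Evidence on its size is thin, so estimate it from your untreated brains reconstructed both ways.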